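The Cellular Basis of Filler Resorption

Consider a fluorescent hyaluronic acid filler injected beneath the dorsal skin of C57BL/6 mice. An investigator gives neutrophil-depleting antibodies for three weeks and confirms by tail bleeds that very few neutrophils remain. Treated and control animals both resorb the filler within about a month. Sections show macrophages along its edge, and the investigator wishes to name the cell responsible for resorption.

Depletion was verified in blood, whereas resorption happens in the filler. Neutrophils can keep accumulating there despite nearly empty blood samples, and a small population may generate ample oxidant. Unchanged resorption therefore does not implicate macrophages.

Count neutrophils in explants early and near the control half-life, using intracellular Ly6G staining, and divide treated by control counts. Even a ratio of a few percent leaves the question open.

The most informative experiment removes function. Compare baseline-normalized fluorescence in gp91phox-deficient mice and controls matched for sex and background. Without the oxidative burst, a filler unaffected by depletion may persist for months. Next, irradiate normal mice, transplant stem cells, and examine explants both while the signal is stable and when it begins to decline. Oxidized alginate, which hydrolyzes, should be unaffected by this treatment.

Persistence in the mutants, together with resorption that resumes on neutrophil arrival, supports a key role for functional neutrophils. The evidence behind this reasoning is narrow, and both interventions affect other phagocytes. Specific attribution requires neutrophil-restricted deletion or rescue.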